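Read an optical map of a paced mouse heart hastily, and you may announce that conduction into the right ventricle is slow. But that wall is thin, and the dye's light probably includes a contribution from the septum behind it. Two tissues yield one trace, and the apparent timing slips.

Now think of simulated calcium at a membrane. Plot the ions by depth, and those gripping lipids fall in the same place as those floating in water between the headgroups. Weak binding can look like strong binding. In both examples, whatever is nearby gets included in the thing we meant to measure.

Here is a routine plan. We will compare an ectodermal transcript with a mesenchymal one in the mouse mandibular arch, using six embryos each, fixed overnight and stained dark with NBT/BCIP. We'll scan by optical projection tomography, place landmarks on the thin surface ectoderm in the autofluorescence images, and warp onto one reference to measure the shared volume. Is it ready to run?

Ask what that shared volume would contain. Ectoderm overlies mesenchyme as the heart wall overlies the septum, and matching coordinates no more prove coexpression than matching depth proves binding. Our stain may also black out the very layer we align by. Which way would its signal go? The analogies can't tell you, but in limb buds, signal from a hidden ridge moves into the underlying tissue, probably through blur and bad landmarks. So we should suspect false overlap in the arch.

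Run a pilot first. Scan several staining depths and see whether the ectoderm's autofluorescence survives. For strong ectodermal expression, use a peroxidase-linked antibody with fluorescent tyramide, and omit glutaraldehyde. That should reduce overlap, but don't trust it to separate the layers. Map markers known to stay on opposite sides of the boundary, and take any overlap of comparable depth to sections.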